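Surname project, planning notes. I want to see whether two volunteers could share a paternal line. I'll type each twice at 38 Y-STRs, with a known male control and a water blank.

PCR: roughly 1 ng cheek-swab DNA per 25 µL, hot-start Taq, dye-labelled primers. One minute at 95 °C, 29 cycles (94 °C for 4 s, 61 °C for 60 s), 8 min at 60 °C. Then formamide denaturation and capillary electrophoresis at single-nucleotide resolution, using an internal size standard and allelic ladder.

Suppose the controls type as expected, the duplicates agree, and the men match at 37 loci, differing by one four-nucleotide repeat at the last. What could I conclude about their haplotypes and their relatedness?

Your comparison turns on whether the single difference is real, so I would first ask what the PCR could do to fragment length. Taq adds an untemplated adenosine to its products, and if eight minutes at 60 °C left that unfinished, you would see shoulders or pairs of peaks one nucleotide apart. But that time is reasonable for a fast multiplex with only 1 ng of template, and your control types correctly under the same conditions. Even some splitting couldn't produce a four-nucleotide shift, which your electrophoresis easily distinguishes from a shift of one.

Stutter does move products by a whole repeat, but at a tetranucleotide locus it is typically only about 5–15% of the true peak. To mislead you, it would have to replace the main peak in both of one man's runs. With roughly 150 cells' worth of DNA per reaction, that is very unlikely.

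You could therefore conclude that the men have nearly identical haplotypes with a real one-step difference, which strongly supports a shared paternal line. At a rough average of 0.003–0.005 mutations per locus per generation, the panel picks up one change every five to nine father-to-son transmissions, so a single step is unremarkable between relatives, especially at a rapidly mutating marker. With a shared surname, a common male-line ancestor within the last several centuries is the likeliest reading, and more so if the haplotype is rare in their population. The result can't specify the relationship or say in whose branch the mutation arose, because brothers and fairly distant cousins can both match at 37 of 38. Family records, further relatives or Y-chromosome sequencing would narrow that down.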